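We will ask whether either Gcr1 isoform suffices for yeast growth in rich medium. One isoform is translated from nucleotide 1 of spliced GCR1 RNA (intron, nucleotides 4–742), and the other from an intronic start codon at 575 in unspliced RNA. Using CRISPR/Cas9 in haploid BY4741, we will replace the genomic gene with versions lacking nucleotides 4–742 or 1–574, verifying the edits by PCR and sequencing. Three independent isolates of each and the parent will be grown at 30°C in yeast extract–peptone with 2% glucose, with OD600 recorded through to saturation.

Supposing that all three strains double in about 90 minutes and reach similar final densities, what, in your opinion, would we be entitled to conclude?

The key detail is whether either edited gene could still make the other isoform and so conceal a defect. Deleting nucleotides 4–742 removes the start codon at 575, eliminating the unspliced isoform. Deleting 1–574 removes both the first start codon and the 5′ splice site, eliminating the spliced one. BY4741 is haploid and the replacements are sequence-verified, so no intact copy remains to supply the missing protein.

Since losing Gcr1 severely impairs growth on glucose, parental growth across three independent isolates is meaningful. You could conclude that either isoform alone supports essentially normal growth rate and final density in rich medium with 2% glucose at 30°C.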